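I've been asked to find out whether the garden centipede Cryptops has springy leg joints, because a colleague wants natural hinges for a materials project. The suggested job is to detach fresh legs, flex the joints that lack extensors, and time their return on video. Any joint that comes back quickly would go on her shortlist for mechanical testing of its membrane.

What would a quick return tell me? Only that the body isn't needed. The leg could still contain hemolymph, and I might be pressurizing it as I bend. Detached legs recoil in both Lithobius forficatus and a Spirostreptus millipede, but the millipede's isolated joints don't extend. I can't assign Cryptops to either pattern from whole legs, so I'll include open joints from the start.

I'll keep the material in 1× PBS and film a few matched bends with the leg attached, detached with its coxa, and then without it. Next comes the test that matters most. I'll cut halfway along the segments on either side of the joint and bend it with both ends open, where pressure can't build.

Since she cares about the membrane, I'll then take some joints that recoil, slit it from below until only the dorsal hinge is left, and retest. In Lithobius that almost eliminates extension.

A joint type goes on her shortlist if it springs back while open and loses that recoil when I cut its membrane.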